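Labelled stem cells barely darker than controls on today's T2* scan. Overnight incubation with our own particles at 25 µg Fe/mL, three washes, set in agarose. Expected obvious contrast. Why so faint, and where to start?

Low uptake is my best bet, since stem cells often take up little at 25 µg Fe/mL, especially with dextran or PEG coatings. Start with Prussian blue staining and an iron assay on a counted pellet, aiming for roughly 5 to 10 pg per cell or more.

If iron is low, try 50 and 100 µg Fe/mL, with and without about 1 µg/mL poly-L-lysine premixed for 30 to 60 minutes, and check viability.

If loading is good, suspect too few cells or too short an echo time. Try a million cells per mL with echoes out to 30 to 40 ms, in degassed agarose, since bubbles darken controls too.

Should contrast stay faint, scan a dilution series against a commercial agent to see whether your particles are weakly magnetic.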